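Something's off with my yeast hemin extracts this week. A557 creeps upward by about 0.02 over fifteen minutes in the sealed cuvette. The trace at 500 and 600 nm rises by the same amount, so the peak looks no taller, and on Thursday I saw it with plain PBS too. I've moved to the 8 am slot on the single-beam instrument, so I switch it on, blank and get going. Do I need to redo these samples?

Probably not. An equal rise at 500, 557 and 600 nm, also seen with plain PBS, is baseline drift, most likely because you're blanking before the instrument has warmed up. A single-beam instrument can't compensate for changes in the lamp or detector after the blank. A real change in the heme would alter the height or shape of the peak.

You can rescue the data by taking differences within each scan. A557 minus A600 cancels a flat offset, so use that for this week's samples and any earlier ones you're comparing them with. For concentrations, treat a hemin standard the same way or use an extinction coefficient for that wavelength pair, since the coefficient for A557 alone won't quite apply. If the corrected early and late readings of the same cuvette agree within your usual noise, keep the results.

The only ones I'd repeat are those where you recorded A557 alone and 0.02 matters. That's a 4% error at an absorbance of 0.5, but 20% at 0.1. Use fresh extracts for those, since stored ones may have changed.

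From now on, switch on about 30 minutes before blanking and prepare your samples while you wait, or ask an earlier arrival to do it. Tomorrow, read PBS every five minutes from a cold start to find how long this instrument needs. Once it holds within about 0.002 over ten minutes, blank and begin, rechecking the blank every few samples.

If PBS still creeps up after an hour, try reading with the holder empty. A steady empty reading points to the cuvette, usually small bubbles forming as cold liquid warms, so bring your solutions to room temperature first. If the empty beam drifts too, have the lamp checked, and blank just before each sample in the meantime.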